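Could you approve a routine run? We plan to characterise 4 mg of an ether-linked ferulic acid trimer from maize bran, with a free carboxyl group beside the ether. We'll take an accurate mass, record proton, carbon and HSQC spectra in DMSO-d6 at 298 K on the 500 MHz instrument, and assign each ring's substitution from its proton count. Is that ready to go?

Your last step treats whatever goes undetected as absent. That works only if everything present gives a visible response. A nucleus moving between environments at an awkward rate can give a line too broad to see, while its neighbours stay sharp.

This is a possible explanation for the aromatic and oxymethine signals that salvianolic-type acids can lose in DMSO-d6. Your trimer also has an aryl ether near a carboxyl, so I would suspect the same, though I can't say that it will happen. One hidden ring proton would make you draw a substituent too many, and the carbon and HSQC spectra could miss that site too.

Treat your count as a minimum, and add a check. Subtract the observed C–H and exchangeable protons from the formula, without assuming that any remainder is hydroxyl. Add a few microlitres of D2O to the same tube and recount, looking for new peaks. If signals are still missing, record HSQC and HMBC warm, starting near 328 K. Assign the rings once every atom is accounted for.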